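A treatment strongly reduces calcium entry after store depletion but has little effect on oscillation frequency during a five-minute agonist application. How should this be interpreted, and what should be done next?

Most likely the treatment inhibits store-operated entry, but five minutes is too short for this to affect frequency. Oscillations come mainly from IP3-driven release and reuptake of ER calcium, and many cells can spike for several minutes with no influx. Inhibition may also be incomplete, since a small fraction of maximal entry can keep the stores topped up.

Extend the recording to 20 to 30 minutes at the same submaximal agonist concentration. Compare vehicle, treatment, calcium-free buffer with 0.5 mM EGTA, and an established blocker such as 10 µM GSK-7975A. Score frequency and the fraction of cells still spiking in five-minute bins, then confirm inhibition with thapsigargin and calcium add-back.

If treated cells run down like calcium-free cells, the original window was too short. If they keep spiking while the blocker stops them, residual ORAI entry is probably sufficient, so try a higher dose or longer preincubation. If only calcium removal stops them, consider another entry route, and test ORAI dependence by ORAI1/2/3 triple knockout. A dominant-negative pore mutant is informative if it stops spiking, but in some cells it may leave enough entry to sustain oscillations even when the add-back is flat. Persistence without external calcium means the cells recycle it efficiently, making frequency a poor readout of entry.

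Check too that the treatment stays in the agonist solution, because a reversible inhibitor can wash out when you switch lines.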